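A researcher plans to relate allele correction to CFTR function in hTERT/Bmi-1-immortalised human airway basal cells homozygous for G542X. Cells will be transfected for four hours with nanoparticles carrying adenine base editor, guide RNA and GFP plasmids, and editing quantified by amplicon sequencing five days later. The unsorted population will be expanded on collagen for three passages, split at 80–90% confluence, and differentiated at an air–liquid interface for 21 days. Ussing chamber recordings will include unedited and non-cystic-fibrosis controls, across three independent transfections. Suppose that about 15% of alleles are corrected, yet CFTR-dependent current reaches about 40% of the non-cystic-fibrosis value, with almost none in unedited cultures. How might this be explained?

I picture a basal cell taking up plasmid, being edited over the next few days, and then diluting the editor away. By day five its genotype is largely fixed and the worst transfection stress has passed. Could it then outgrow its neighbours? Moving from 15% to 40% of alleles over roughly eight doublings would need an advantage approaching 20% per doubling. A submerged basal cell makes little CFTR and hardly needs it to divide, so that seems unlikely. Bulk passaging also carries too many cells for much drift. Sequencing the inserts would confirm this.

At the air–liquid interface, its descendants begin to use CFTR. Because one corrected allele gives substantial function, 15% of alleles could mean up to 30% of cells competent to secrete. Each can also draw chloride from its neighbours through gap junctions. In non-CF epithelium, meanwhile, current is partly limited by basolateral chloride entry and driving force, so additional CFTR brings diminishing returns.

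I would therefore read this as real rescue with a nonlinear relation between correction and current. A minority of corrected cells in a coupled epithelium can plausibly carry 40% of normal current without any enrichment, and the near-zero unedited response ties that current to editing.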